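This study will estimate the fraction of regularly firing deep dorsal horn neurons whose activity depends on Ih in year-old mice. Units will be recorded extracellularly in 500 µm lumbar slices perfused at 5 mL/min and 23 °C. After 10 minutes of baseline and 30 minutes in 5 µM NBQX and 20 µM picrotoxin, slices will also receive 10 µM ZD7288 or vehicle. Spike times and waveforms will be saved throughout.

Firing will be measured 85–90 minutes after ZD7288 or vehicle is added. Nearly complete block can require 70–90 minutes in such tissue, so a conventional 15-minute reading would undercount dependent neurons. Inhibition will mean a rate at or below 20% of that in the five minutes preceding addition.

Because support for this timing is sparse, we will first voltage-clamp Ih at matching depth, temperature and flow. If 1 − I(t)/I(baseline) has not leveled off near 1 by 85 minutes, we will move the window later for both groups.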